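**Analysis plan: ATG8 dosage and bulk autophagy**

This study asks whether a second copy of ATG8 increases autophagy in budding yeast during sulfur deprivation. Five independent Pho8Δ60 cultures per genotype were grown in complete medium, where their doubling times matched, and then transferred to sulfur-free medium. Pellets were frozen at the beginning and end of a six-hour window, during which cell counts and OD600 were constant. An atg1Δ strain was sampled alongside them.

The conventional first choice is to compare the gain in specific activity between genotypes, and we will use it. That comparison can miss induction in rapidly dividing cultures, where new growth dilutes activated reporter and a hydroxyurea arrest may be needed. Here, neither cell number nor density increased between samples, so there is no growth dilution to prevent.

All pellets will be assayed together within the linear range. We will subtract the reagent blank and divide by reaction time and protein amount. Each culture will contribute one value, its final specific activity minus its initial specific activity. The atg1Δ samples will show whether any change occurs independently of autophagy.

We will estimate the difference in mean gain between genotypes, with a Welch 95% confidence interval, and display every culture. Provided that wild type rises clearly above atg1Δ, similar gains will be reported as no detectable effect of the extra copy during this window. The interval will indicate how large an effect remains plausible.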